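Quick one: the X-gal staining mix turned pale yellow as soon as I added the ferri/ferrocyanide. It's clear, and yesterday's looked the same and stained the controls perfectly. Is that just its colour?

Yes, that's its normal colour. Potassium ferricyanide is yellow in solution, so a clear, pale yellow mix is just what you should get. Go ahead and stain, keeping it protected from light.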